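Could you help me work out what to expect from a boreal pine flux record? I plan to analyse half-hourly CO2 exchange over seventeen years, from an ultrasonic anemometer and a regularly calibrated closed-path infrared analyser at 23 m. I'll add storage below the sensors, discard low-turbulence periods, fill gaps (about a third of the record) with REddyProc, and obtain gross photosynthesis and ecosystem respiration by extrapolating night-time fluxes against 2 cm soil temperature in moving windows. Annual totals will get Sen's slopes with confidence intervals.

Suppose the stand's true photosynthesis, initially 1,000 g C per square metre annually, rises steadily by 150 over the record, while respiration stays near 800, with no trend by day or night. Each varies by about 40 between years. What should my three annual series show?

I'll start with signal against noise. A rise of 150 across seventeen annual values is about 9 g C per square metre per year, each year. Scatter of 40 gives a slope standard error near 2, so a 95% interval of roughly ±4. Net uptake would scatter by about 57 if the components vary independently, giving roughly ±6, or less if they move together.

Could partitioning put the trend in the wrong component? Only net exchange is measured, and night-time extrapolation may overstate daytime respiration, since light suppresses leaf respiration, while soil temperature imperfectly represents the canopy. If daytime respiration is around 450, a 15% error shifts both components by about 70. But respiration has no trend by day or night here, so that is essentially a constant offset. To erase the signal, the error would have to drift by 150, a third of daytime respiration, and I see nothing to drive that. The night-time fits stay level, so the extra daytime uptake goes to photosynthesis.

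I also wonder whether usable nights run short in a boreal summer once calm periods are removed. That makes the fits noisier, but even an extra annual error of 30 only widens the interval to about ±5. Filling a third of the record shouldn't dilute the trend either, because REddyProc draws on nearby days with similar weather, which already carry that year's photosynthetic capacity.

So I expect photosynthesis to climb from about 1,000 to 1,150, with a Sen's slope near 9 ± 4, and respiration to stay around 800, with a slope near 0 ± 4, both possibly with a modest shared offset. Net exchange should move from about −200 to −350, with a slope near −9 ± 6. The strengthening sink should be detectable and correctly attributed to photosynthesis.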